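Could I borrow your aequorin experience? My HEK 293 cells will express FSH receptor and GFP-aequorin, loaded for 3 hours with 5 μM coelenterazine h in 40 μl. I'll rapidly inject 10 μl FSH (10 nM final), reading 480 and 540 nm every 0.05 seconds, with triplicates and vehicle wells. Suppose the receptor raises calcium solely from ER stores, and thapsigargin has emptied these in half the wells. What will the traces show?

I start with the injection, since adding 10 μl rapidly to 40 μl could disturb the liquid surface or mechanically stimulate the cells. HEK 293 cells can release ATP under shear and produce a small calcium response. To be mistaken for FSH, that would have to rival the hormone response in size and timing. An optical disturbance should be almost immediate and brief, whereas signalling through the receptor and IP3 takes seconds. Vehicle wells receive the same injection, so any such signal will be visible and can be subtracted. I would compare each pretreatment with its own vehicle, because thapsigargin would also suppress a store-dependent injection response.

Next I wonder whether thapsigargin could use up the aequorin before FSH arrives. Emptying the ER raises cytosolic calcium and, if external calcium is present, opens store-operated entry. However, cytosolic aequorin is consumed slowly at submicromolar calcium, and remaining coelenterazine allows some regeneration. Near-total exhaustion is unlikely after an ordinary short pretreatment, although the baseline may be higher. A final detergent and calcium discharge would confirm the remaining capacity.

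I also need to keep the two channels straight. Calcium triggers aequorin emission, and the attached GFP accepts part of that energy with roughly fixed efficiency. Both channels should therefore rise and fall together, with calcium reported by their intensity and little change in their ratio.

In untreated wells, I expect a low baseline, then an FSH-triggered rise at both 480 and 540 nm within seconds, peaking and decaying over roughly tens of seconds. In thapsigargin-treated wells, that transient should be absent, leaving a flat or slowly drifting trace, possibly slightly elevated, that matches thapsigargin plus vehicle. Vehicle wells should show at most a small injection blip. The 0.05-second readings will easily resolve the response and can be binned if counts are low.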